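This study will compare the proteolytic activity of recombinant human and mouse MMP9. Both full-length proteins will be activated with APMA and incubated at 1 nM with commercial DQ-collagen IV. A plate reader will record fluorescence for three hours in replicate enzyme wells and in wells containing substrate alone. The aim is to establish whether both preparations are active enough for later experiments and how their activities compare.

The primary comparison will use DQ-gelatin. Commercial DQ-collagen IV is human collagen, which active mouse MMP9 reportedly does not detectably digest at 1 nM. We therefore expect a rising human trace and a mouse trace at blank level, even if both preparations are sound.

Gelatin will be used at 25 µg/ml and read for 30 minutes, with dilution series around 0.25 nM human and 1 nM mouse enzyme. These starting concentrations do not imply an activity ratio. Within the range where initial rate is proportional to concentration, activity will be calculated as (sample slope − blank slope) / enzyme concentration.

Collagen results will be reported separately for each enzyme. A flat mouse trace will be classed as specific to that pairing if human MMP9 digests the same lot and mouse MMP9 digests gelatin. Failure on gelatin too will prompt a check of activation and protein quality.

Because the negative evidence is limited, our collagen plate will serve to confirm it. We will draw no conclusions about mouse collagen or higher enzyme concentrations.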